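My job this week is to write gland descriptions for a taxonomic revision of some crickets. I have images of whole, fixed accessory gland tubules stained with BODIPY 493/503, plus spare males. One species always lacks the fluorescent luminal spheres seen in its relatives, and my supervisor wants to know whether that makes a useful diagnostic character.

I might be describing a tubule wall that excludes dye. That can differ between relatives and would recur in every specimen, so the character is unknown for now.

I will nick tubules from the spare males, restain, and look beside the nick, making sure that secretion is still there. A positive relative gets the same handling to show that spheres survive it. If spheres stain, they are present. I will write "not detected" only if the exposed material stays negative with BODIPY and an unrelated dye, and differential interference contrast shows no comparable spheres.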